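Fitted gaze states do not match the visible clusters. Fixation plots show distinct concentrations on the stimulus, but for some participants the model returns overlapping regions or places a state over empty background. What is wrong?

Most likely the fit is stuck in a poor local optimum, especially if you initialised it only once. Refit an affected participant from 50 starts, including k-means centres, and keep the highest likelihood. If the likelihood improves and the states move onto the clusters, do that for everyone.

Otherwise, check these in order:

- The number of states may be wrong. Too few puts a mean between clusters, while too many produces duplicates or nearly empty states. Compare two to six using BIC.
- Stray fixations may be claiming a state, which looks broad and is rarely occupied. Remove off-screen points and blink artefacts, or allow a background state.
- Those participants may have too little data. If they have the fewest fixations, use diagonal covariances or priors centred on the group fit.
- The overlay may be wrong. If all states look shifted or mirrored, check the scaling, image offset and y-axis direction.

Colouring fixations by assigned state is the quickest way to separate these. Inspect the transitions before removing overlapping states, because an HMM can legitimately distinguish two visits to the same region by where gaze goes next.

If fits remain unstable, fix the regions from pooled data and estimate only starting and transition probabilities individually. This also makes participants easier to compare.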